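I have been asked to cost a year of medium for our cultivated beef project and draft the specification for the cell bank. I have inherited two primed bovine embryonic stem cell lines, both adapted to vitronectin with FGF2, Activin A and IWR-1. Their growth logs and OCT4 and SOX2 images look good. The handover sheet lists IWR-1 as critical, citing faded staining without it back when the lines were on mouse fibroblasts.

I should retest IWR-1 on vitronectin before writing it into the specification. Its critical status comes from dishes containing feeders, which probably made the WNT it counteracts. Copying that label could commit us to blocking a signal that has largely gone.

For each line I need a plus/minus grid of 2.5 µM IWR-1 against 3 µM CHIR99021, carried for four to five passages, then counted and stained. I will also take IWR-1 away from cells on feeders as my positive control.

I expect the compound-free vitronectin wells to keep OCT4 and SOX2. Would that just mean the cells no longer sense WNT? The agonist answers that. It should remove both markers unless IWR-1 is there too.

Experience elsewhere is mixed, so our own plates have to decide. If plain withdrawal fails, I keep buying inhibitor and look for feeder carryover or WNT made by the cells.

Even success covers only a few weeks. I will budget both recipes and bank with IWR-1 until we have verified extended passaging, karyotype and differentiation without it.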